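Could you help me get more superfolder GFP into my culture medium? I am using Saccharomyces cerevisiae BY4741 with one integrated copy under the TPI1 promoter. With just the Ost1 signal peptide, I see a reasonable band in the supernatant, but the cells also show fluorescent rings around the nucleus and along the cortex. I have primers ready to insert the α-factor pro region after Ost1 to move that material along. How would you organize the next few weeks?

BY4741 has intact Vps10, the receptor that diverts GFP from the Golgi to the vacuole. Your insertion would probably dim those endoplasmic reticulum (ER) rings while lowering secretion, because the hybrid leaves the ER faster but suffers more diversion. Its success in Pichia does not carry over. The pro region mainly rescues posttranslational ER entry of this GFP, and Ost1 already provides cotranslational entry.

1. Keep your direct fusion. A visible ER pool does not show that export limits yield.
2. Stain with FM 4-64 and look for GFP inside vacuoles.
3. If it is there, remove domain 1 of Vps10, and confirm that carboxypeptidase Y stays intracellular.
4. Immunoblot medium and cells from both strains. An F-fold rise in secretion means you were losing roughly 1 − 1/F of the secretable product, assuming unchanged synthesis.

Findings elsewhere are mixed, so use your primers to check the hybrid alongside your present construct. For any other protein, include the complete α-factor leader too, and judge all three on cleavage as well as yield.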